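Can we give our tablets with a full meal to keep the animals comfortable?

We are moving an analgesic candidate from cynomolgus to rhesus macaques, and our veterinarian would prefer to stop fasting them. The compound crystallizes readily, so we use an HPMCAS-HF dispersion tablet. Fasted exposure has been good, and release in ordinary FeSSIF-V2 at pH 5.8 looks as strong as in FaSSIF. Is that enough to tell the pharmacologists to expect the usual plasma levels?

Not yet. You most need to know what happens just below the pH you tested. HF can go from releasing well at 5.8 to barely dissolving at 5.0–5.5, and your drug may crystallize while held in the damp polymer. Fed cynomolgus intestines are reported at roughly pH 5–6. I would not assume rhesus are identical, but without measurements I would not exclude those values either.

Here is what I would do.

1. Make four versions of FeSSIF-V2 that differ only in pH: 5.0, 5.5, 5.8 and 6.0. Use three vessels for each, keep FaSSIF as your fasting reference, and test a crystalline product alongside.
2. Find the crystalline solubility (Cs) in each fluid. Dose to at least about 2 × Cs and convert concentrations to S = C/Cs. With too little drug, even a good tablet cannot supersaturate.
3. Follow intact tablets for around five hours at 75 rpm. At 150 rpm, you could miss gel formation or sluggish breakup.
4. Give another set a gastric soak before transferring them to intestinal fluid. Crystallization can begin within an hour there.
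5. Put whatever remains under a microscope or in a powder diffractometer. Amorphous residue may still release later, but you cannot rely on a downstream pH rise to rescue crystals.

If the crystalline product ignores pH while your tablet stalls at about S = 1 or less in the two most acidic fluids, tell the pharmacologists that meals could lower AUC and Cmax and postpone the peak by many hours, unpredictably. Crystalline residue makes that more credible. If supersaturation holds across the series, the risk is smaller.

The support for this is thin even in cynomolgus monkeys, and some enteric dispersions show little food effect in dogs and people. Settle it with a rhesus fed/fasted crossover of both products. Sample out to 48 hours, cover the 8–24 hour window, and look for a lag well beyond the crystalline product's.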